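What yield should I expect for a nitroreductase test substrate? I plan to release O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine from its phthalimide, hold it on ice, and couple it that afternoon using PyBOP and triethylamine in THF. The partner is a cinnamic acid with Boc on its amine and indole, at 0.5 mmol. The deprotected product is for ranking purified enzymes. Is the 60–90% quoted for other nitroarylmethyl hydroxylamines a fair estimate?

Best answer: People will ask whether your substrate's own amine will compete for the activated acid, but its Boc group takes care of that.

What I'd question is borrowing a yield from neighbouring compounds. A quoted range describes reagents that lasted long enough to react. Any relative that didn't is missing from the range, so the bottom figure is no lower limit for a new case.

Your hydroxylamine is one of those missing relatives. It is unstable enough that the coupling is a poor route, and I can't give you a dependable yield. The nitrothienyl reagent also decomposes and is usable fresh, but that doesn't show that an afternoon on ice is safe for yours, whose rate and mechanism of decay are unknown. Budgeting on 60% is likely to leave you short of substrate.

You can expect about 70–85% for attaching the mask if you do it by alkylation. First make the protected hydroxamic acid with carbonyldiimidazole and hydroxylamine hydrochloride. Treat it with sodium hydride in dry DMF for 20 minutes at −5 °C, then with the chloromethyl nitroimidazole for 18 hours at room temperature. That chloride is a potent alkylator, and the hydride mixture can run away, so keep it small and unheated. Including deprotection, plan on 20–30% from the acid. These figures rest on a single substrate, so try a portion first, with 1.0–1.1 equivalents each of base and chloride.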